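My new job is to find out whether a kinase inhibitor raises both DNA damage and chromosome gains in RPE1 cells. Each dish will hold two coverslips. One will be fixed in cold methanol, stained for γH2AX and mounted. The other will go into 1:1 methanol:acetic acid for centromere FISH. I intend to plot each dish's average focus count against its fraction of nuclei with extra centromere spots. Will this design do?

I should keep both fixations exactly as planned. The trouble I half remember arises when a single specimen has to supply both signals. If U2OS cells meet methanol:acetic acid before the antibodies, most of their γH2AX foci disappear, and a damaged culture can look healthy. The remedy is to fix in methanol, complete the primary and secondary incubations, and bring in the acid afterward. Since the outcome varies between laboratories, anyone combining the two should try their antibody in each order beside a methanol-only sample.

Does any of that reach my measurement? The coverslip that supplies the focus counts goes from methanol to antibodies to mounting medium, and it never touches acid. The one that does get acid supplies only centromere counts. My plot pairs values by dish, so I have no need to see both signals in the same nucleus either.

Rearranging the steps would gain me nothing. I'll process the two coverslips separately and make the plot from those numbers.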